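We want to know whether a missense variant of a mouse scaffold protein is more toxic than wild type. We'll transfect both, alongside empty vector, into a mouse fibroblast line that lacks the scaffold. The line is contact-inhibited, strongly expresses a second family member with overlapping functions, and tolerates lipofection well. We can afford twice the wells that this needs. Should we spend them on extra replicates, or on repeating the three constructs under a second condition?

Best answer: Look at what your fibroblasts already contain. They lack the scaffold itself, but may have a full supply of its function. When an introduced protein joins a resident one with the same role, the sum may be enough to injure the cell, even though nothing is wrong with either.

Your second family member could therefore make wild type toxic and shrink the gap that you hope to measure. Extra replicates would then only make you more confident of a misleading tie. This is a suspicion for your scaffold, since the evidence for such masking is narrow and the mechanism unproven, but it is cheap to test.

Choose the second condition, and make it knockdown of that paralog. Three plasmids crossed with control or paralog siRNA give six groups. Start with 7.5 nM siRNA, add plasmid at 1 µg/mL a day later, leave it overnight, and allow 24 hours of recovery. Those are HeLa doses, so adjust them until depletion holds at harvest and vector cells, now short of both proteins, remain healthy.

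Blot for equal construct expression, scale viability and caspase readings to the corresponding vector group, and test the construct-by-siRNA interaction across independent experiments. If the paralog is hiding a toxic gain of function, only the variant should remain toxic once it is depleted.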